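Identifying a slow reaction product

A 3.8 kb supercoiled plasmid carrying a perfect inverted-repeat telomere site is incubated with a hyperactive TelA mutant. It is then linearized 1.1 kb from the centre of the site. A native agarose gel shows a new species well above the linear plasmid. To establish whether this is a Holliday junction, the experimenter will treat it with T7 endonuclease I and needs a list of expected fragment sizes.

The usual calculation assumes cuts in two opposing strands, leaving two arms per product, but it is likely to miss the strongest bands here. Junctions of this kind break mainly into individual arms, as though all four strands were cut, even with 3 units for 10 minutes at 30 °C.

Begin instead with the distances from the site's centre to the DNA ends, a = 1.1 kb and b = 2.7 kb. These are the expected main bands. They are equimolar, so the smaller stains less brightly. Add a + b (3.8 kb), 2a (2.2 kb) and 2b (5.4 kb) as secondary products. The last two indicate joining of like arms.

Purify the slow species before digestion, since leftover substrate would hide the 3.8 kb product. Run some without nuclease, because ordinary telomere resolution also yields arm-length pieces, and digest unreacted linear plasmid to exclude cutting of the site itself. With clean controls, conversion to 1.1 and 2.7 kb supports a junction.

This expectation rests on qualitative gels from one resolvase system, and overdigestion has not been excluded. A time course with less nuclease lets you look for two-arm products.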